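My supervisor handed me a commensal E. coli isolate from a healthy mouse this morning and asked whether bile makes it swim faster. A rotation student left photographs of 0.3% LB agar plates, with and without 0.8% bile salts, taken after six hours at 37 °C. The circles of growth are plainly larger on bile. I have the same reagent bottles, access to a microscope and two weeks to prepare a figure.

Most people would start by repeating those plates and running a t-test on the diameters. That would only tell me how reproducible the spreading is. Bile salts can soften 0.3% agar at our concentration, and even at 0.1%, so unchanged cells might simply be meeting less resistance. Careful stabbing and growth curves would not reveal that, and a non-motile mutant might sit still in both gels.

The evidence is qualitative and rests on one bile preparation. I have no correction factor, so I need to check our bottle.

1. I will pour bile-free 0.3% agar and bile plates containing 3.0, 3.5, 4.0 and 4.5 g agar per litre. With the uninoculated gels at 37 °C, I will record how far identical small beads sink in a fixed time. If bile leaves firmness unchanged, no adjustment is needed.
2. Otherwise, I will pick the bile recipe nearest the control in firmness. Picking by halo size would erase the effect I am looking for. Equally firm gels may have different pores, so I will also run neighbouring agar concentrations in both media.
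3. Separately, I will grow cultures to mid-log phase with and without bile, wash them gently and stab them straight into one batch of bile-free plates. I will read these early. The gels will be identical, but the cells may recover quickly, so matching halos would not rule out a response.
4. I will film cells grown and kept in each broth, scoring the fraction swimming and their path length divided by time. This counts most, since bile is still present and agar is absent. I should book the microscope today.

My figure will show the tracking beside a plot of halo expansion rate against firmness. One common curve would mean softening could be the explanation. Separate curves, with similar growth and supporting movies, would point to a biological effect. Until then, I will describe the photographs as wider spreading of unknown cause.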